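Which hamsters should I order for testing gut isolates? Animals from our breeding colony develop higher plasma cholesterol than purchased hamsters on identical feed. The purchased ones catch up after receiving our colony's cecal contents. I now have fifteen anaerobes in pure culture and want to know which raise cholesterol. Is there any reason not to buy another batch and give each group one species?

An isolate's measured effect depends on the community it enters. Cecal contents bring their own supporting species, whereas a pure culture could fail in purchased hamsters simply because those species are missing. Germ-free animals pose the same risk.

Use your own colony instead. Find a hamster-safe antibiotic regimen with your veterinarian, since many are lethal to them. It must durably remove the cholesterol difference while sparing some bacteria. After withdrawal, add isolates individually. Look for cholesterol rising above antibiotic-only colony mates toward untreated ones. Without such a regimen, single-isolate negatives remain inconclusive.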